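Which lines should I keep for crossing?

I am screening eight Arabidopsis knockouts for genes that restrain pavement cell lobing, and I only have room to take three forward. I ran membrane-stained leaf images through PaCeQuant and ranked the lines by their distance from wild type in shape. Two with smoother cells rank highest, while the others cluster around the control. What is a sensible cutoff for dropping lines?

Before dropping anything, remeasure the lines and wild type using cells picked independently of the software. Hide the genotypes, put a diagonal through each image, and trace all complete, in-focus cells touching it in ImageJ. Allow at least 60 cells from seven or more plants per line, in each of two or three replicates.

Knocking out a gene that restrains lobing should produce more elaborate cells, which automated segmentation can preferentially miss. Your best candidates could therefore rank as ordinary. The smoother lines demonstrate sensitivity only to lost lobing.

Calculate area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Overlay PaCeQuant's outlines to see whether the traced cells it missed or split are the complex ones. This check matters because the bias has not been widely tested.

Estimate each line's difference from wild type both ways, using plants as replicates. If detection depends on shape or the estimates differ, choose your crosses from the tracings, favoring reduced circularity and solidity. Some lines may well be normal, but rule one out only when its traced confidence interval excludes a worthwhile increase in lobing.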